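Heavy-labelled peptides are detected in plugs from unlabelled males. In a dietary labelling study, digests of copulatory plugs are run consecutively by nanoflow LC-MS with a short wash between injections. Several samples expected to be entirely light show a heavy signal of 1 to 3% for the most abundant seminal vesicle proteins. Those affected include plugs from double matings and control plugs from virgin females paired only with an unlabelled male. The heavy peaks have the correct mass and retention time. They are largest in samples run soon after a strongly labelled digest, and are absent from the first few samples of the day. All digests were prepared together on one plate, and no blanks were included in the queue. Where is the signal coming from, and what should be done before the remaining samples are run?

This is almost certainly carryover in the LC system. Abundant peptides linger on the trap, column or injector and elute in later runs at the correct mass and retention time. The controls exclude transfer from a labelled male as their source, and the dependence on run order argues against plate contamination.

To confirm it, inject a strongly labelled digest followed by three full-gradient blanks, where the heavy signal should decline. Then reinject an affected control once the system is clean. If it is still heavy, suspect the well and redigest from the original material.

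Before continuing, add a strong needle wash and two or three sawtooth cycles to 80 to 90% acetonitrile between samples. If carryover persists, run a gradient with the injector bypassed. Remaining peaks implicate the trap or column, while a clean trace points to the needle, loop or rotor seal. Clean or replace accordingly, and load less if sensitivity allows.

Run light controls first, unknowns next in random order, and strongly labelled samples last. Put a blank before each unknown and set an acceptance limit, such as a heavy peak area below 0.1% of that peptide's total in the sample.

Rerun the affected double-mating samples rather than subtracting a fixed background, because carryover varies by peptide and could conceal a real contribution from the labelled male.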